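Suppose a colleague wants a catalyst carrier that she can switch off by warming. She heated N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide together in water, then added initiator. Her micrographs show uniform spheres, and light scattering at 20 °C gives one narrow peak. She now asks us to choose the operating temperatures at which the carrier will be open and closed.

Most of us would pick temperatures on either side of 32 °C, reasoning that the faster methacrylamide forms a core and VCL adds a responsive shell. But her carrier may have no switch. A fast comonomer with hydrophobic groups near the backbone can exclude VCL, and at her loading it can form almost pure comonomer spheres that look perfectly good.

Before choosing temperatures, dialyze and dry some product, weigh it, and record proton NMR in deuterated chloroform with a known amount of benzyl benzoate. Multiply the standard's moles by the ratio of pyrazole to standard integrals, each taken per proton. That gives comonomer moles. Subtract their mass from the sample mass and divide by 139.2 g/mol to estimate VCL moles, neglecting crosslinker. Then compare sizes at 20 and 50 °C.

If poly(VCL) signals are missing and the size stays flat, she needs new particles. She should use a long-spacer methacrylate, or add her comonomer about three minutes after initiation, which only partly corrects the enrichment. Her operating temperatures can then come from a measured, reversible collapse.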